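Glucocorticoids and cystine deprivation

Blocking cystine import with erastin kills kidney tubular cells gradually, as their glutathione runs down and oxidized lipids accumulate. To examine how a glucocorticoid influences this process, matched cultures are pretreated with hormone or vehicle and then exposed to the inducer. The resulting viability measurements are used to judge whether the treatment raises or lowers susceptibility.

Most investigators first choose one endpoint and assume any excess death represents a lasting lead. With dexamethasone, however, controls may overtake treated cultures, apparently because receptor-mediated iron storage in ferritin comes to outweigh glutathione loss. Instead, sample from the first deaths until controls are largely dead, dividing treated by control viability each time. Ratios under 1 show sensitization, and ratios over 1 show protection. Reversal requires both, together with a treatment-by-time interaction. Follow labile iron and ferritin alongside glutathione. Evidence is limited to one line, so establish the pattern in each new model.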